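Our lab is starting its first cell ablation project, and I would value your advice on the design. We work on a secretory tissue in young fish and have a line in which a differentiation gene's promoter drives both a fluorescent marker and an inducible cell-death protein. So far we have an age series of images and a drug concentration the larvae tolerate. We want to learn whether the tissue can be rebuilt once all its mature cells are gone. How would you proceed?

Schedule the drug for just after the tissue's developmental burst of division ends. If you start as soon as the marker looks convincing, immature cells may express the death protein too late to be killed. Even a remnant of a few percent can expand enough to hide rebuilding by progenitors.

Repeat your age series in untreated fish with 48-hour EdU labeling, and find where uptake drops. Run one pilot before that age and another after it. This comparison is necessary because the evidence is limited to zebrafish acinar cells, where treatment at 7–9 days post fertilization gives essentially complete loss.

Harvest on post-washout days 0, 2, 4, 6 and 8, always after 48 hours in EdU, and divide volumes by those of age-matched controls. Choose between schedules using days 2–4, when debris has cleared and regrowth has not yet erased the difference. Look for virtually no marker-positive nuclei, reduced differentiation transcripts by qPCR, and almost no EdU-labeled marker cells. Should dividing cells persist, shift the start later before considering anything else. Stain for progenitor markers too, since your promoter may leave those cells invisible.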